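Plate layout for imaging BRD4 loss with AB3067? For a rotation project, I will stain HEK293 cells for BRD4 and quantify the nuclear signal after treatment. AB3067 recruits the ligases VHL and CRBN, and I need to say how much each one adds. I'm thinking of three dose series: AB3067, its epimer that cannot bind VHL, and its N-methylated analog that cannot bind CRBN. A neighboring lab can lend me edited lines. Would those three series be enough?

Best answer: No, borrow the knockouts. In HEK293 cells the epimer degrades BRD4 more potently than AB3067, so your layout would suggest that VHL adds nothing. Yet deleting VHL makes AB3067 tens of times weaker and halves its maximal rate. The N-methyl analog is also a poor match in these cells, being weaker than the parent even when CRBN is absent. You need to vary the ligase while keeping the molecule the same.

1. Seed matched wild-type, VHL-knockout and CRBN-knockout cells at equal density.
2. Give all three lines unchanged AB3067 in threefold dilutions covering 5 pM to 3 µM, with vehicle wells for each line.
3. Fix replicate plates at several times over 24 hours, including early ones. Subtract background and normalize nuclear BRD4 to each line's own vehicle wells.
4. Fit the DC50, the concentration giving half-maximal degradation, at a common time point. Estimate rates from the early decline.
5. Calculate DC50(knockout)/DC50(wild-type) for each ligase, and compare maximal rates. These are your main results.
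6. Restore each ligase if possible and look for recovery, because unrelated differences between clones can distort a shift.
7. Before using any epimer to size VHL's role, run it beside its parent in VHL knockouts, with wild-type cells alongside. Both compounds can use only CRBN in that knockout, so overlapping curves make the wild-type comparison reasonable. With this pair in HEK293 cells, expect the epimer to stay ahead. Comparing CRBN binding in live and lysed cells can help you explore why, but no outcome of that assay rescues the comparison.

If the loan falls through, pretreat with 20 µM VH298 to block VHL or 20 µM pomalidomide to block CRBN. These have not been established as equivalent to knockouts, so verify each blockade with a degrader that uses only that ligase.

Build your figure from AB3067's shifts between wild-type and knockout cells, and leave both analogs out of the calculation.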